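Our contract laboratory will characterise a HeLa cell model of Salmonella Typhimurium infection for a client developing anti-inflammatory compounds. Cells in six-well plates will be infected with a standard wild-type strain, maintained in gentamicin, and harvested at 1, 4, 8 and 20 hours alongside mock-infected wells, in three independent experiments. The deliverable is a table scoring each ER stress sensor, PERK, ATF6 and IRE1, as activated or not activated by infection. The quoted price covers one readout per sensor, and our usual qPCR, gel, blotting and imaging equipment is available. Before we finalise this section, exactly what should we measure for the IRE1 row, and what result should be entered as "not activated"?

My first instinct is XBP1 splicing, since it is cheap, sensitive and specific to IRE1. But the table makes a claim about the sensor itself, and with only one readout I need to know what a negative would mean.

Mock and infected wells share the medium changes, gentamicin and time in culture, so matched harvests take care of crowding and nutrient depletion. What they do not share is up to twenty hours with a bacterium injecting effectors, remodelling membranes and disturbing translation. Splicing requires XBP1 messenger to be delivered to the ER, which depends on its translation, then cleaved and ligated. Infection could weaken any of those steps while IRE1 is switched on, and IRE1 can signal towards JNK and inflammation without splicing XBP1. That output matters particularly to this client.

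Would a control catch this? Thapsigargin in uninfected cells would give excellent splicing, because the downstream machinery there is untouched. Three experiments could therefore agree on a misleading negative. I don't know that Salmonella uncouples these steps, but a splicing assay would make me assume it doesn't.

Phosphorylation is closer to what the row claims. Phosphosite antibodies can be unconvincing on endogenous IRE1, whereas a Phos-tag gel probed for total IRE1α gives the shifted fraction within each lane, allowing for changes in abundance and cell loss. It runs on the existing equipment. The price is sensitivity, since uninfected neighbours dilute the signal, so a negative can only describe the culture as a whole. Four harvests give reasonable coverage of early and late responses.

I would measure the phosphorylated fraction of IRE1α by Phos-tag immunoblot. Enter "not activated" when no time point shows a reproducible increase over matched mock across the three experiments, provided a thapsigargin control gives a clear, phosphatase-sensitive shift. I am moderately confident in this choice, which avoids the risk of mistaking absent XBP1 splicing for an inactive sensor.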